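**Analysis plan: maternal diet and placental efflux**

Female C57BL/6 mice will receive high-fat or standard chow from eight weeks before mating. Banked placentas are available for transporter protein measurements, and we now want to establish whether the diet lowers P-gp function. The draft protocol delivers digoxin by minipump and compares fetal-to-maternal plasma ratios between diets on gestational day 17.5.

Reading an unchanged digoxin ratio as preserved function could overlook a large loss of activity. This narrow, poorly permeable drug is thought to slip past P-gp through gap junctions connecting the mouse's two syncytial layers, although that route is unproven.

We will therefore infuse bulky, lipophilic paclitaxel to steady state. Within each diet, equilibrium dialysis will give the free fractions in both plasmas. The primary outcome will be (fetal concentration × fetal free fraction)/(maternal concentration × maternal free fraction). An inhibitor arm will check that this outcome responds to lost efflux.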